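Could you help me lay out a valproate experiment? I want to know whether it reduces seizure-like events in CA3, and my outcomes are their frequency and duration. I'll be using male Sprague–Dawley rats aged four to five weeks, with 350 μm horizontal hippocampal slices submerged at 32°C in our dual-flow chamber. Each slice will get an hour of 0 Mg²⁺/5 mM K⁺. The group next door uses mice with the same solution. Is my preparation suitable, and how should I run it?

Your preparation suits the question. Species would be an obstacle if you needed spontaneous spreading depolarization, which is common in young C57BL/6 mouse slices under dual flow and scarce or absent in rats like yours. Both of your outcomes concern seizure-like events, and about three quarters of your slices should produce those without the drug.

1. Cut the slices as planned and let them recover for at least an hour in normal, carbogenated artificial cerebrospinal fluid. Prepare enough to allow for roughly a quarter of controls giving no seizure-like events.

2. Randomly assign slices from each rat to valproate or vehicle, and have someone code the solutions. Use several animals and mix the running order across each day.

3. Perfuse above and below the slice at 5–7 mL/min, checking that the bath itself is at 32°C.

4. Place a field electrode in the CA3 pyramidal layer. Confirm a healthy evoked response before treatment, using an acceptance rule fixed in advance.

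5. Wash in valproate or vehicle for the same period in every slice. Switch to 0 Mg²⁺/5 mM K⁺ containing the same treatment, and record for sixty minutes.

6. Score seizure-like events as trains of bursts with little DC shift. Settle the minimum train length and the gap that separates two events before breaking the code.

7. Report the fraction of slices with events, the number of events per hour, and their duration where they occur. Keep healthy slices without events in the frequency analysis as zeros, because dropping them could conceal a drug effect.

8. Compare the groups while accounting for slices that share an animal, either through per-rat averages or a mixed model. Base the final animal number on the variability of your controls and the smallest effect you care about.

You have no need to adopt your neighbors' mice. Go ahead with your rats and your current chamber.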